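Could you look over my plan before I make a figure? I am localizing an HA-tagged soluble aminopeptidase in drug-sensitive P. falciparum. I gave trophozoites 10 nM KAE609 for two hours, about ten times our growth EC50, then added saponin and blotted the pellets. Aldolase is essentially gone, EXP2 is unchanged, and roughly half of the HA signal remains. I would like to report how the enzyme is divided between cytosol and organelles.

Repeat this at 1 µM before assigning that half to an organelle. Growth EC50 does not measure release, and aldolase can escape completely while another cytosolic enzyme lingers, even at 100 nM. At 1 µM that remainder can disappear while mitochondrial and apicoplast signals persist.

Use synchronized 30–34 h trophozoites in normal-sodium medium, with a saponin lot that releases aldolase only after drug treatment. Give matched aliquots of about ten million infected cells vehicle, 100 nM or 1 µM KAE609 for 2 h. Add saponin to 0.05% with the drug still present, wash twice in PBS, and dissolve the pellets in 2% SDS. Blot equal parasite equivalents, including a soluble luminal marker to check organelle integrity. Should aldolase persist, examine staging and saponin before adding more drug.

Calculate retention by dividing HA/EXP2 at 1 µM by HA/EXP2 in vehicle. Complete loss supports a cytosolic enzyme, whereas a surviving band suggests an organellar or membrane-associated pool. The dose evidence rests on one enzyme's tagged isoforms, so if retention is still dropping, add doses and find a plateau before reporting a percentage.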